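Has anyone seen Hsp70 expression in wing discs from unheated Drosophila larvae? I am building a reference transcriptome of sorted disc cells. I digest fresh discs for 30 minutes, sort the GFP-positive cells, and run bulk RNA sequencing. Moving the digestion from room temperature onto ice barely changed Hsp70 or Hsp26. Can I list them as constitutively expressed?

Both of your samples went through live digestion, so neither shows an undisturbed disc. Cooling can leave heat shock transcription active and trigger additional genes. That evidence is thin and may not transfer to flies, but it makes "constitutive" premature.

To check, digest replicates at each temperature with 10 mM 4-thiouridine for 30 minutes in darkness. Use label-free digests to assess background and side effects. Where practical, label intact larvae equally long and promptly homogenize their discs.

Alkylate the RNA with 10 mM iodoacetamide (50% DMSO, 50 mM sodium phosphate, 50°C, 15 minutes), add DTT, and sequence. Compute T-to-C conversions per reference T sequenced for each gene, using bases of quality 20 or higher at sites with at least ten reads and at most 25% mismatches. Look for genes five or more standard deviations above the mean.

If yours stand out only in labeled digests, preparation induced them. If they also stand out in intact larvae, consider rapid turnover or stress from delivering the label. Anything induced before labeling remains invisible.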